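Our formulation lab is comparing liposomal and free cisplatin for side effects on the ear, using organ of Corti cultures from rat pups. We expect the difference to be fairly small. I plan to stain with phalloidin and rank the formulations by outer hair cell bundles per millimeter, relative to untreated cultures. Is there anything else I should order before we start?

A hair bundle can remain in place after cisplatin has separated it from its cell body. Surface counts include these remnants, so a close ranking could shift if one formulation leaves more of them.

Order a myosin VIIa antibody and double-label every group. In matched regions, follow each bundle down through confocal planes, counting it only if it joins a body. Divide each formulation's mean by the untreated mean, scored identically. Expect remnants in the range of several percent in mice, but tally them yourself, since that rough figure may not transfer to rats.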